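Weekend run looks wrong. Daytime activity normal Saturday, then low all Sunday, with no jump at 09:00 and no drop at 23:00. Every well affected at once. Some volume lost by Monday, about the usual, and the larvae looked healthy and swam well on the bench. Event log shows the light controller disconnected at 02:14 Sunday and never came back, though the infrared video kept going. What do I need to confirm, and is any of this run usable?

The lights almost certainly stayed off after the controller disconnected during Saturday night, leaving the larvae in constant darkness. That explains the low activity and both missing transitions, and the run is partly usable.

1. Confirm the light state. Check any light sensor log, or video brightness around 02:14, 09:00 and 23:00, although an infrared filter may hide changes. Otherwise, unplug the controller during a dark period and see what the lamps do.
2. Look for an abrupt activity change at 02:14, which would suggest the lights came on or flickered.
3. Check that temperature held and frames were continuous, especially if the controller shares power with the heater.

Everything before 02:14 Sunday is usable, including Saturday's daytime. If darkness is confirmed, Saturday night is also good through to 09:00. Exclude everything afterward from the standard light/dark analysis. You can keep it as exploratory constant-dark data, but repeat the run if you needed two full cycles.

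Before restarting, disable USB power saving, sleep and automatic updates, check the system log at 02:14, and reseat or replace the cable. Then test an empty rig overnight through both transitions. A cheap independent light logger in the enclosure will settle this immediately next time.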